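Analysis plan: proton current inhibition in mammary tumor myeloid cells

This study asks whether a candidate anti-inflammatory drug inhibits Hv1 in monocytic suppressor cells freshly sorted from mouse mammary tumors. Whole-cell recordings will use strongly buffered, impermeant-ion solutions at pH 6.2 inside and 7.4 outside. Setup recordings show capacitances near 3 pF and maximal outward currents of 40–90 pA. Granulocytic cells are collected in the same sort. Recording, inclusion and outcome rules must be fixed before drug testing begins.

Currents below 100 pA leave tails so small that residual leak biases their reversal toward zero. Inclusion will therefore require neither Nernstian reversal nor a sizable current at moderate voltage, since both would exclude valid cells.

Because long steps appear poorly tolerated, cells held at −80 mV will receive two-second ramps from −60 to +150 mV every 12 seconds. Each sweep's −60 to −30 mV segment will be checked for linearity and absence of activation, fitted to I = aV + b, and extrapolated for subtraction. Amplitude will be the three-sweep mean near +145 mV.

Included cells must show stable leak and baseline, signal clearly above subtraction error, and reversible suppression at bath pH 6.4, 6.2 and 5.7. These rules are unvalidated, so pilot noise and drift will set the cutoffs. A final application of 200 µM ClGBI should remove about three-quarters of the current.

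The outcome is plateau I(drug)/I(baseline) at pH 7.4 against time-matched vehicle. Granulocytic reversal measurements will indirectly check for internal pH changes. Ramps alone cannot separate block from altered gating.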